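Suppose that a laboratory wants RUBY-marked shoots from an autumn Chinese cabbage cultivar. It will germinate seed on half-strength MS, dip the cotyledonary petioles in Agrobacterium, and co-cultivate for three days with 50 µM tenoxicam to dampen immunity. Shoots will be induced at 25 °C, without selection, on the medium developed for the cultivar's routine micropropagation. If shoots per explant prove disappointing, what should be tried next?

Begin by asking what state the tissue is in when each aid reaches it. The protective drug arrives only with the stress, and the recovery medium was designed for tissue that was never stressed. A response may be harder to restrain once it has been triggered, and tissue that has mounted one may no longer have its former needs.

Here the stress is infection, which alone can remove about a third to two thirds of the shoots. Neither aid is well placed to restore them. A poor yield could thus be blamed on the cultivar, and a usable line abandoned.

The next attempt should move tenoxicam earlier. In Chinese cabbage it helps when supplied during seed germination, probably by lowering defences in advance, whereas adding it at co-cultivation or shoot induction brings no benefit. Germinate sterilised seed on 50 µM and leave it out of every later medium. Expect roughly 40% more shoots, but confirm this against a solvent control, since the supporting evidence is narrow.

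Then adjust the auxin. Infection shifts the NAA optimum upward in this crop, a direction known from experience rather than deduced. Hold cytokinin constant, test the micropropagation level of NAA and several higher levels on inoculated explants, and adopt whichever gives most shoots per explant at 25–30 days.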